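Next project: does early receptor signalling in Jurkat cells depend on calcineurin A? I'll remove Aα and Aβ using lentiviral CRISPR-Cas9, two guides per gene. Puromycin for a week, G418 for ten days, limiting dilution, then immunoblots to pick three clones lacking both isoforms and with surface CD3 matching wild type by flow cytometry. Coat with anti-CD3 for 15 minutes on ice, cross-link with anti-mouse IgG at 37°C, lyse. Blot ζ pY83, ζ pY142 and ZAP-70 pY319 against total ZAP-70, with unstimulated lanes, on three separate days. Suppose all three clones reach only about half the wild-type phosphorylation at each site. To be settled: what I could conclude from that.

Your three clones share the same guides, so it is fair to ask whether they could also share an off-target mutation. To explain this result, though, a guide would have to cut an unintended site efficiently in all three, disable enough copies to matter, and happen to hit a gene that supports proximal receptor signalling without changing surface CD3. Prolonged lentiviral Cas9 expression increases the opportunity, but with reasonably specific guides that combination is much less likely than an effect of the two proteins you have shown to be missing.

Jurkat subclones also vary in responsiveness, and yours will have been through selection and cloning that the parental cells have not. That could easily explain one weak clone. It is a poorer explanation for three with a similar deficit at every site, especially as you have matched surface CD3, a major source of such variation. The match also makes a halving of receptor-associated ζ unlikely, so using total ZAP-70 as the reference is reasonable provided its own abundance is steady.

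You could conclude that calcineurin A is needed for full early receptor signalling in Jurkat cells: losing Aα and Aβ roughly halves ζ and ZAP-70 phosphorylation under your stimulation conditions, while substantial signalling persists without them. The ζ result places the defect at or before the accumulation of phosphorylated ITAMs, which makes Lck activity or recruitment a sensible place to look, and the ZAP-70 reduction may simply follow from it. The experiment does not say whether the contribution is catalytic, structural or a consequence of long-term loss, or which isoform provides it. Re-expressing guide-resistant wild-type and phosphatase-dead calcineurin A would be the natural next step, addressing mechanism while confirming the assignment.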